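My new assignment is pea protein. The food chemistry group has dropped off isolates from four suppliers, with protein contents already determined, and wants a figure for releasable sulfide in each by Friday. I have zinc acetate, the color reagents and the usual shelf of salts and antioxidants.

I'm tempted to add ascorbate to help things along, but base liberates sulfide by itself, and ascorbate depresses albumin's yield badly in NaOH at 80 °C. My tubes will therefore hold only half a milligram of protein, trisodium phosphate (0.2 M, steadier than NaOH), SDS (0.12 M) and zinc (about 40 mM). Everything goes in before their 45 minutes, sealed, at 95 °C. Then I'll assay the washed precipitate for alkali-labile sulfur. I can't assume peas behave like albumin, so I'll check the timing and an albumin spike.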